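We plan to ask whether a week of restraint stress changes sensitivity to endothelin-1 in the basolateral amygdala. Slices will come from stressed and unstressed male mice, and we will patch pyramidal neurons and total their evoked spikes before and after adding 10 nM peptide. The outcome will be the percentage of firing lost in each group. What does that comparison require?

Start from how the outcome is calculated. If B is the baseline spike total and E is the total in peptide, then suppression is 100 × (1 − E/B). Whenever E is zero, the answer is 100%, however sensitive the cell was.

Pyramidal neurons in the male mouse basolateral amygdala stop producing evoked spikes at just 1 nM. At ten times that, both groups could sit at 100% and conceal a real difference. At 200 pM, firing falls and threshold current rises, but E stays above zero, so a difference has room to show.

The formula also gives 100% for a cell too unhealthy to fire. That matters because nanomolar endothelin-1 seems to tighten large vessels and compromise recording stability, although this is less secure than the spike loss. Whether the silence reflects neuronal signaling, vascular disturbance or damage is still open. Subtracting a vehicle response cannot decide it, because vehicle doesn't constrict vessels.

We therefore need a measurable E and separate evidence of recording quality:

1. Replace 10 nM with 200 pM, and confirm in the first stressed slices that cells still spike.
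2. Obtain B from half-second injections of 0, 100, 200, 300, 400 and 500 pA. Obtain E from the same series at a fixed time in peptide.
3. Monitor resting potential, input resistance and series resistance in every cell.
4. If a higher dose is needed, first run 200 pM followed by 1 nM in a few fresh slices from each group, also measuring a vessel close to the pipette.
5. Accept 100% as inhibition only when the slice holds still, the neuron stays healthy, and extra current or washout restores spikes. Persistence through washout alone doesn't imply damage, given how tightly this peptide binds.

We will compare the stressed and unstressed animals at 200 pM.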